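Dear student,

Non-infectious virus particles stripped of their envelope protein can cling to lactobacilli, probably through sugars. Use them as the blank when measuring how well a displayed binder captures that protein, and you subtract too much.

Similarly, bare rough plastic can remove bacteria from water, probably by adhesion, while plastic with a light-activated disinfectant coating removes few in darkness. Subtracting the bare control understates killing. Both blanks imitate the effect being sought.

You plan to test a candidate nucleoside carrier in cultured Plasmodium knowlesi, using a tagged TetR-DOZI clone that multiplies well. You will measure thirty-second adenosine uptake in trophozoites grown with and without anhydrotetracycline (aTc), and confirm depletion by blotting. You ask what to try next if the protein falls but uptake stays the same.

Your blank is the clone on aTc, and it too may imitate the treatment, by transporting poorly. You might then discard a real carrier. This can happen in P. falciparum, probably through incomplete rescue, so suspect it in your species. The remedy differs from the plastic's, though. Comparing each surface with itself works there, whereas comparing your clone with itself cancels the defect.

A TetR-DOZI line can thrive with both arms impaired. Next, measure absolute uptake per cell in the unmodified parent and the clone, stage-matched, each with and without aTc. Compare the two cultures on aTc first. If the clone falls short, report that, and test independent clones and a tag-only line before judging the protein dispensable.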